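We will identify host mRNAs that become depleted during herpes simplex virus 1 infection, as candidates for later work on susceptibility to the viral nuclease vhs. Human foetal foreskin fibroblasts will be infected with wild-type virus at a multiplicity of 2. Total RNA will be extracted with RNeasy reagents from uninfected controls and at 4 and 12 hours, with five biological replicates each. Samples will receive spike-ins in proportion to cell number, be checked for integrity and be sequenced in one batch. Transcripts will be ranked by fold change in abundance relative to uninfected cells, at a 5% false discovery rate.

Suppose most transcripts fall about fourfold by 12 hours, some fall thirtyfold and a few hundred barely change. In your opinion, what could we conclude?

I'll follow an mRNA from synthesis to read count. Its abundance reflects production and decay, and HSV-1 suppresses host transcription as well as supplying vhs. A short-lived message could therefore plummet without being a preferred substrate, while an induced or nuclear-retained one could hold steady. That could substantially reorder a ranking of vhs susceptibility, but you are measuring depletion and leaving susceptibility for later, so it doesn't undermine your aim.

After extraction, host messages compete with abundant viral RNA for reads. This alone could mimic a severalfold general fall, but normalising to your per-cell spike-ins corrects it, because they undergo the same dilution.

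I also wonder about uninfected cells. A multiplicity of 2 nominally leaves about 14% initially uninfected, capping depletion near sevenfold if they remained unaffected. Well-measured thirtyfold falls suggest that effective infection was higher or had spread by 12 hours, and any remaining bystanders would tend to understate losses.

I would conclude that infection broadly and unevenly depletes host mRNAs per cell. The thirtyfold group provides good candidates, and the barely changing group provides useful comparators that may escape. Attributing either behaviour to vhs belongs to the follow-up, using a vhs-deficient virus and decay measurements.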